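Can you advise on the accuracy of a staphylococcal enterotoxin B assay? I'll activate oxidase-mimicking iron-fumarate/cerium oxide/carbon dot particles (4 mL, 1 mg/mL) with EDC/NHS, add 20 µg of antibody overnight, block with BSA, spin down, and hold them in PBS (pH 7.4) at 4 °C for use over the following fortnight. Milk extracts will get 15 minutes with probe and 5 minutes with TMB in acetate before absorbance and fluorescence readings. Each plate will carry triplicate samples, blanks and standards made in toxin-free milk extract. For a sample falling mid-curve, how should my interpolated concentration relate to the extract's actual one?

Let's start with the stored probe. Phosphate can attack iron-fumarate frameworks, and antibody activity can fade, so we may well see different raw signals by day fourteen. But we draw samples, blanks and standards from the same resuspended stock on each plate. If the response falls by, say, a third, it falls for all of them, and we interpolate the same concentration. Ageing would have to flatten the curve towards the noise to defeat us, and that day's standards would show it. Smaller losses mainly cost precision and detection limit.

Now we add the milk extract, whose proteins and reductants could suppress TMB oxidation. Our standards contain milk extract too, so only differences between the milks remain. For similar milks processed identically, those should be modest, and a spiked sample will check an unusual one.

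So for a mid-curve sample on a plate with a clear dose response, we should get approximately the extract's actual concentration, within ordinary assay error and with no systematic shift from probe age. We use each plate's own curve for each channel, and apply dilution and extraction recovery factors only when converting back to the original milk.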